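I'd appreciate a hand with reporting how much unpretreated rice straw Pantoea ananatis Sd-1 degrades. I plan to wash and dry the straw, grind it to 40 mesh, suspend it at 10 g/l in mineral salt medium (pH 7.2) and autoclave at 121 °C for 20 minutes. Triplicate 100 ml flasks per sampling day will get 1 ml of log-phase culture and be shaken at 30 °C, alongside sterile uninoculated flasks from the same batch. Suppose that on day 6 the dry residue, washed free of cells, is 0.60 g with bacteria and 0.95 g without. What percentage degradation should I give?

Give about 37% degradation at day 6, relative to the uninoculated control. The calculation is (0.95 − 0.60) / 0.95 × 100 = 36.8%.

Each flask starts with 1.00 g of straw. The inoculated flasks lose 0.40 g, or 40%, while the sterile flasks lose 0.05 g, or 5%, through leaching and handling. The loss attributable to the bacteria is therefore 0.35 g. That is 35% of the starting straw, or 36.8% of the straw that would otherwise have remained. Either convention is acceptable if you state the denominator, whereas 40% should be described only as total dry weight loss.

It is reasonable to ask whether autoclaving amounts to a heat pretreatment. To matter, it would have to dissolve or open up a substantial part of the straw. Hydrothermal pretreatment generally uses roughly 160 to 220 °C, and methods that work at 121 °C rely on added acid or alkali. Twenty minutes at pH 7.2 is far milder, mainly extracting some soluble material while leaving the lignocellulose largely intact. Your control agrees with this, since autoclaving, six days of shaking and recovery together removed only 5%. Both sets of flasks received that treatment, and the calculation already subtracts the loss. Any sugars released might help early growth, but the further 0.35 g of solid still had to be removed by the bacteria. Calling the straw unpretreated is fair, with the grinding and sterilization stated in your methods.

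You could write: “Pantoea ananatis Sd-1 degraded 36.8% of unpretreated rice straw dry mass in six days, relative to sterile uninoculated controls.” Add the standard deviation from your triplicate flasks, and calculate the other time points in the same way against their own day's controls.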